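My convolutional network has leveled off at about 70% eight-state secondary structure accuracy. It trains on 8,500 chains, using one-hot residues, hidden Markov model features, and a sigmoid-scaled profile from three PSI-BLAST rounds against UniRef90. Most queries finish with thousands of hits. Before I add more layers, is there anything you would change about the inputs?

Each PSI-BLAST round draws in more distant relatives, and those need not share your query's local structure. Your third profile may therefore be less informative than the two you discarded. Replace it with the profiles built from rounds 1 and 2, concatenated into 40 log-odds features per residue, and retain your other inputs. You might gain one to two points. Try removing the sigmoid separately, since it hides differences among strong scores, but expect less from that. Reports conflict, so retrain with several seeds and let validation accuracy decide.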